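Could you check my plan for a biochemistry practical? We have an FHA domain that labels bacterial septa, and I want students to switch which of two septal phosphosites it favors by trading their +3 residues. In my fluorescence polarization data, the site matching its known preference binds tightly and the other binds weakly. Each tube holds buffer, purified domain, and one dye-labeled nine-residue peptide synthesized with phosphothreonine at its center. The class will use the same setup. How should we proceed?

Polarization rises when a small labeled peptide binds a larger protein and tumbles more slowly. Each of your curves thus describes one domain meeting one defined ligand.

Trading +3 residues can disappoint inside cells, where an intact substrate may offer an additional binding surface or outcompete others through the quantity and exposure of its phosphosite. Your ligands end four residues either side of the phosphothreonine, and you supply each separately at a concentration you choose. Local sequence is what distinguishes them, so the trade is the right experiment.

1. Order the two parent peptides and the two exchanged versions, keeping the dye at the same end, away from +3. Include an unphosphorylated version of the tight binder, and check the supplier's purity and mass data.

2. Hold each peptide at the same concentration, well below the tightest expected dissociation constant but bright enough to read reliably.

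3. Prepare about twelve twofold dilutions of the domain spanning the expected constant, plus a tube without protein. Extend the range for weak binders, and run replicates.

4. Incubate at a fixed temperature until readings stop changing. Record anisotropy and total intensity, checking that binding does not appreciably change the dye's brightness.

5. Fit r = r_free + (r_bound − r_free) × [D]/(Kd + [D]), where r is anisotropy and [D] is domain concentration. Use the quadratic binding equation if the peptide concentration approaches Kd. Report a lower limit for Kd when a curve remains far from saturation.

6. Compare the four constants. The preference has switched if the formerly weak site, with its new residue, binds more tightly than the edited strong site. The unphosphorylated control should show little binding.

Run it once before the class, since other flanking residues can affect the size of the shift. Students can then read the changes directly as the contribution of +3 to binding these peptides.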